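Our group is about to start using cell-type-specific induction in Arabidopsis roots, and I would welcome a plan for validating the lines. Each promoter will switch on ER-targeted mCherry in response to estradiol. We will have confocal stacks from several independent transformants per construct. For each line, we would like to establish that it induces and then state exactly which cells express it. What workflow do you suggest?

Your mCherry is adequate for confirming induction against an uninduced control and finding the bright source cells. Defining the edge takes more care. Neighbors of cells induced to make ER-mCherry show a weak halo in the nucleus and cytoplasm, so a tally of red cells can overstate the domain. This is known for one inducible cassette in the epidermis and lateral root cap, endodermis and xylem pole pericycle. Check for it with your constructs. The leading explanation is movement of free mCherry, but neither that movement nor the origin of the free protein is established.

1. **Use ER-targeted CFP for boundaries.** Drive it from the same promoter. Alongside mCherry, it is detected only in source cells, with the caveat that the reporters may not be equally sensitive.
2. **Screen the transformants for CFP itself.** Apply 10 μM β-estradiol for 24 hours, and retain lines with a clear signal in the source cells. Some will induce mCherry without visible CFP and cannot give you a CFP boundary.
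3. **Include wild type in each session.** Keep the settings unchanged, and treat equivalent signal as autofluorescence. The meristem fluoresces in the CFP channel, so faint expression could be hidden there.
4. **Require an ER pattern.** Count a definite network or ring around the nucleus, including in layers you did not expect.
5. **Inspect any mCherry-only lines closely.** Take thin optical sections through dim nuclei at increasing distances from the source, with exposure suited to the dim cells. Exclude cells matching wild type. Accept clear ER even if the nucleus has some signal, bearing in mind inheritance of protein through division. Leave cells with nothing but diffuse signal unassigned. This detects a halo, but does not reveal its cause or exclude very weak expression.

Record induction from mCherry, and publish each domain as the set of cells with clear ER-localized CFP above wild type.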